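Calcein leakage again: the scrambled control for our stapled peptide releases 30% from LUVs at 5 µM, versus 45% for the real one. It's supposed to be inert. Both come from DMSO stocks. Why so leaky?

Most likely your scramble really is membrane active. Scrambling preserves charge and the hydrophobic staple, which together can drive leakage, so much of the real peptide's 45% may be nonspecific too.

First exclude DMSO with a matched vehicle addition, keeping it at or below 0.5% and mixing rapidly. Run untreated LUVs too. If they leak, make a fresh batch with the outside buffer osmotically matched to the calcein.

If both blanks are flat, titrate both peptides from 0.1 to 10 µM at fixed lipid, say 50 µM, where 5 µM is already a heavy load. Work where the curves separate. If they never do, check stock concentration and purity, then try a less cationic or less hydrophobic design. For target specificity, a binding-site point mutant is a better control.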